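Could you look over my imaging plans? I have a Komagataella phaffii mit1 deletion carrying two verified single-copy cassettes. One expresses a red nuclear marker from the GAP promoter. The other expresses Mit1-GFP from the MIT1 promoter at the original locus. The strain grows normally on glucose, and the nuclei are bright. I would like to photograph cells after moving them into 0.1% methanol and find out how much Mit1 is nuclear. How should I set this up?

First confirm that the tagged protein works by growing your strain on methanol beside the wild type and the uncomplemented deletion. This is the routine check for any fusion, because GFP can interfere with its partner.

A shortage of activator is expected when GAP-driven MIT1 is the cell's only source. Native expression climbs steeply on methanol, and one GAP-driven copy cannot keep pace. Your MIT1 has its own promoter at its own locus, and GAP drives only the nuclear marker. You therefore have no reason to build a copy-number series or follow formaldehyde, and can run an ordinary localization experiment.

1. Once the growth check passes, grow three independent cultures on glucose to mid-log phase. Bring along untagged cells to measure autofluorescence and single-color controls to measure bleed-through.
2. Set exposures with a trial methanol culture, so that the induced signal does not saturate the camera. Keep those settings throughout.
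3. Photograph the glucose cultures, wash the cells in carbon-free medium, and resuspend them in 0.1% methanol. Washing matters because leftover glucose represses induction.
4. Image hourly for four hours, using a fresh aliquot each time to limit bleaching and oxygen starvation. Collect short z-stacks in both colors, plus a bright-field image.
5. Outline cells in bright field and nuclei in red. Use the marker only to locate nuclei, since its brightness may change with carbon source.
6. Subtract background and autofluorescence, then divide the summed nuclear GFP signal by the summed whole-cell GFP signal. Record cells with no signal above background as undetectable.
7. Average within each culture and plot nuclear fraction and total GFP against time, treating the cultures as your replicates.

Expect the green signal to be faint on glucose and to strengthen after the transfer. That is the normal behavior of the MIT1 promoter.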